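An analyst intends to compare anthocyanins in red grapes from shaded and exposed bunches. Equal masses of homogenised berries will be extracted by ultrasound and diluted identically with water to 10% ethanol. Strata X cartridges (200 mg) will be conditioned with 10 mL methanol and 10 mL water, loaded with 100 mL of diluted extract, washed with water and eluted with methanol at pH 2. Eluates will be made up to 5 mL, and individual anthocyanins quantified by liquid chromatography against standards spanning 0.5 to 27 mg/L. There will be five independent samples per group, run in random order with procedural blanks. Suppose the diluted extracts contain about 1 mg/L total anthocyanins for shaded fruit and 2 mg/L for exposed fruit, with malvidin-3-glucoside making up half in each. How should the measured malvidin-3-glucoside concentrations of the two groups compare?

If I imagine this comparison coming out wrong despite clean blanks and good calibration, I look first at cartridge loading, because neither control would reveal pigment escaping to waste. Saturation would cost the richer extract more and compress the difference. Yet 100 mL contains only 0.1 or 0.2 mg of anthocyanins, while 200 mg of this polymer holds roughly 10 to 20 mg of retained material. Other phenolics would have to be some fifty times more abundant to approach that limit, which is unlikely in red grapes. Sugars and acids mostly pass through.

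Could the volume itself wash pigment through? At 10% ethanol, the aromatic polymer should hold malvidin-3-glucoside well, as it is among the better retained simple glucosides. Any modest fractional loss would also be similar in both groups and leave their ratio intact.

Going from 100 mL to 5 mL concentrates the samples twentyfold, so 0.5 and 1 mg/L malvidin-3-glucoside become about 10 mg/L in shaded eluates and 20 mg/L in exposed eluates. Both lie within the calibration range, and I expect exposed fruit to measure about twice as high as shaded fruit.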